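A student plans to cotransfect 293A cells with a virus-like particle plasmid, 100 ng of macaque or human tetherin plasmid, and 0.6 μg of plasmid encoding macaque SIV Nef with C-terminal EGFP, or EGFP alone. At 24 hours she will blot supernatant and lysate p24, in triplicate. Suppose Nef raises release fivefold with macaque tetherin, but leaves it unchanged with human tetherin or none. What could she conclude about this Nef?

Tetherin holds budded particles at the cell surface, so an antagonist should raise supernatant p24 relative to lysate p24 only when a tetherin that it recognises is present. The unchanged release without tetherin argues against a general effect of Nef on Gag expression or budding, and the EGFP comparison accounts for expressing the fluorescent protein.

One concern is that EGFP, being about as large as Nef, could disturb its folding or interactions. However, a C-terminal tag leaves the N-terminal myristoylation site free, and the fivefold rescue shows that the fusion is functional. To overturn the reading, the tag would have to abolish activity against human tetherin selectively while sparing activity against the macaque protein. That is unlikely, and there is a simpler explanation: SIV Nef recognises a region of the macaque cytoplasmic tail containing five residues that human tetherin lacks. The tag might alter the size of the effect, but is unlikely to create this pattern.

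The human result would also be uninformative if human tetherin failed to restrict release, or were so abundant that it overwhelmed Nef. Neither is especially likely with the same modest plasmid dose for both. Her EGFP-only samples already provide a useful check, since both tetherins should reduce release to a broadly similar degree relative to no tetherin.

She could therefore conclude that this Nef counteracts macaque tetherin but has no detectable activity against human tetherin under these conditions. This is the species specificity expected of a macaque SIV Nef. The fivefold figure applies to this fusion at these expression levels, and the experiment does not establish whether Nef acts by internalising, sequestering or degrading tetherin.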